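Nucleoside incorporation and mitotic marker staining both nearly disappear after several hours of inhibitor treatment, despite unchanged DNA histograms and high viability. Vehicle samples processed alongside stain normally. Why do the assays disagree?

The assays are probably all correct, and the cells have stalled throughout interphase. A histogram shows where cells are, whereas incorporation and mitotic staining reflect ongoing activity. If replication and mitotic entry stop and G1 cells also stay put, the histogram barely changes. Viability can remain high throughout. Alternatively, several hours may simply be too short for a replication block to reshape the profile.

To test movement directly, label with 10 µM EdU for 20 to 30 minutes, wash, then add inhibitor or vehicle. Measure the labelled cells' DNA content at about 0, 4 and 8 hours. Controls should approach 4N or divide, while stalled cells barely advance.

To check the other phases, follow cell counts and DNA profiles for 24 hours. A general stall leaves the profile unchanged, while a replication block usually drains G2. Adding nocodazole (100 ng/mL, 8 to 12 hours) confirms the arrest if only vehicle cells accumulate at 4N.

Also plot your existing incorporation data against DNA content, since unlabelled cells between 2N and 4N support stalling within S phase.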